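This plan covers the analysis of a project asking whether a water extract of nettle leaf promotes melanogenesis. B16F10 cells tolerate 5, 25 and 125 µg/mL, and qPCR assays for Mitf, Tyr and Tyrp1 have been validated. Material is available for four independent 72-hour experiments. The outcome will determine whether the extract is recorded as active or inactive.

The conventional analysis would compare extract with vehicle and accept a negative whenever the positive control responded. That could miss an extract that amplifies keratinocyte signals, which are absent from monoculture. The control supplies its own stimulus and offers no protection against this error.

Each dose will therefore be tested with and without simultaneous αMSH priming. A 0.02 to 20 nM titration will identify the highest concentration leaving transcripts, tyrosinase activity and melanin at baseline, provisionally 0.2 nM. Solvent-matched controls will be vehicle, priming alone and 20 nM αMSH. Runs in which priming alone exceeds baseline will be repeated with less hormone.

Fold changes, calculated as 2^(−ΔΔCt), will use priming alone as the calibrator for primed wells and vehicle for the rest. Dependence on priming will be assessed by the extract-by-αMSH interaction in a two-way ANOVA on ΔCt.

We will record "inactive" only if both arms are negative, and "potentiator" if only the primed arm responds. Because support for this design is limited, hits will require dose dependence and confirmation by tyrosinase and melanin assays in primed cells.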